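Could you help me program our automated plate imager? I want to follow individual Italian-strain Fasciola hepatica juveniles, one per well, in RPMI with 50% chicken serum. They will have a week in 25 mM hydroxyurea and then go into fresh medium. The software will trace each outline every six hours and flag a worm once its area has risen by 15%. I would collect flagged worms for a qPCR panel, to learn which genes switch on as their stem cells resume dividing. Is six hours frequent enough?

The interval is fine, but the trigger will flag worms whose proliferation is still suppressed. After this treatment, area rises by roughly a fifth in three days while EdU-positive nuclei stay scarce. More frequent outlines cannot reveal that difference.

Choose your collection time from a pilot plate instead.

1. Set aside treated worms and untreated worms of the same age for the last day of exposure and for days three and seven in fresh medium.
2. At each point, give a 24-hour EdU pulse and count labelled nuclei. Measure the presumed neoblast markers *nanos* and *ago-2* in companion wells.
3. If labelling and markers both return, collect at that time.
4. If both stay down, try less hydroxyurea and repeat the pilot. The drug has an effect from 10 mM, though no dose is yet known to be reversible.

If markers persist without labelling, that does not count as a restart either. Keep area as a growth measurement, and run the panel only once you have seen both labelling and markers come back.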